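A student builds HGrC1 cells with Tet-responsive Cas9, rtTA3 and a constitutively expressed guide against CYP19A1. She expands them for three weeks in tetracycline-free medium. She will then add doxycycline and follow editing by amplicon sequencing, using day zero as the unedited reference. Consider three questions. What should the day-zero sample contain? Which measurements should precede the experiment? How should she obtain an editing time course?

The telling detail is the host: HGrC1 was immortalized with a Tet-Off system and continues to express the transactivator tTA.

**1. What should the day-zero sample contain?**

It may well contain many edited alleles. Without doxycycline, tTA binds the operators upstream of Cas9, and tetracycline-free medium keeps it fully active. Cas9 and its guide have therefore probably been together for three weeks. Doxycycline hands the promoter to rtTA3, likely with little gain, although the vector alone would suggest a 10-100-fold rise. Early editing and a flat response follow from the mechanism and need confirming in her cells.

**2. Which measurements should precede the experiment?**

She should first trace the line's construction, listing its regulators and the promoters on its immortalizing genes. Next, she should test parental cells with a Tet reporter lacking rtTA, where strong, doxycycline-suppressed signal indicates tTA. A PCR for tTA also requires parental material, because rtTA3 is so similar.

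She should then measure Cas9 RNA at 0, 24 and 48 hours with and without drug. ΔCt is Cas9 Ct minus reference Ct, and fold induction is 2^(untreated ΔCt − treated ΔCt). A result near one suggests prior activation if transcript is abundant, and failed delivery or activation if it is scarce. Sequencing day-zero DNA beside parental DNA will reveal existing edits. Finally, she should measure parental growth with and without doxycycline, which may switch off immortalizing genes.

**3. How should she obtain an editing time course?**

If tTA is active, she should restart from unedited cells and use transient Cas9 delivery, an unrelated switch such as cumate, or a tTA-free host. Her present cells suit only questions about sustained expression, using several clones and identically selected controls. No sample counts as uninduced until its Cas9 level proves to be a small fraction of the induced level.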